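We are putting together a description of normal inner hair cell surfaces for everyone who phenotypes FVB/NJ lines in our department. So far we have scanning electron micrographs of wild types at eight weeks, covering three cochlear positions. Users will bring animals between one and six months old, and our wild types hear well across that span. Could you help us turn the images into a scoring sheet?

You will need a reference panel for every age that users score, at each of your three positions. Stable hearing does not guarantee stable anatomy. In this strain, a normal cuticular plate can be enlarged and knobbed at about four months and spread over adjacent supporting cells at six. An eight-week sheet would label such cells as damaged.

Collect the missing ages first, and describe those features as normal once you have seen them yourselves. They are documented from a single colony, without firm dimensions or timing.

Specify one viewing angle, and give the sheet separate boxes for apical area, knob presence and bundle condition. Derive the limits from each age's wild types. If many older controls fail, rewrite the limits.

Add an "uncertain" category for bulges, since scanning images cannot reliably separate aging from swelling. Send those cases for transmission microscopy of radial sections, where an unbroken, evenly dense plate favors normality and a discontinuous or displaced one favors disease. Label the sheet for FVB/NJ inner hair cells only.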